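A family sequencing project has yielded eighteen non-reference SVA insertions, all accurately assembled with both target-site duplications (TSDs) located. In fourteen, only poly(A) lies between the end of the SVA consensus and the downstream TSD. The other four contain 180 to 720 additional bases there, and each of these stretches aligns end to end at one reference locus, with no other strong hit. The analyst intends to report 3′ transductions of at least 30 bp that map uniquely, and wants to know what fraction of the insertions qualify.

Apply the length and mapping rules as intended, and report four of eighteen, or about 22%. The justification follows from how an insertion forms.

Transcription can continue past a source SVA into its flank. After reverse transcription, any flank that was carried along sits between the new element and its downstream TSD. That interval therefore holds all the sequence evidence for a 3′ transduction.

The rules could discard such evidence in two ways. If very little flank was carried, perhaps just the source's own TSD, the segment would fall below 30 bp and need direct comparison with candidate parents. If a sibling insertion in the reference carried the same flank, the segment would have several hits, and the copies would need separating from the origin.

Here, every interval is already accounted for. Fourteen contain only a tail, leaving no short segment to recover. The remaining four are at least six times the minimum length and have one hit apiece, leaving no competing loci to resolve. Neither rule removes anything, so the ordinary count stands.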